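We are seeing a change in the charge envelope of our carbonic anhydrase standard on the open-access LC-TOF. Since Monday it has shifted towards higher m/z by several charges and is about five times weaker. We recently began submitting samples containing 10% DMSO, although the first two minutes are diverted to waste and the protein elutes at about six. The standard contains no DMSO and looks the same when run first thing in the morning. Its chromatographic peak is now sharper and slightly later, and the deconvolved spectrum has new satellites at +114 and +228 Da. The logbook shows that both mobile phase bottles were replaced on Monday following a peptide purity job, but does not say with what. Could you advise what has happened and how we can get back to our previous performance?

Your mobile phases almost certainly contain TFA, probably left over from the peptide job. TFA adds 114 Da per adduct, and its ion pairing explains the lower charge, weaker signal and sharper, later peak. The DMSO is unlikely to be involved, since it is diverted and the standard is equally affected first thing in the morning.

- Replace both phases with fresh LC-MS grade water and acetonitrile containing 0.1% formic acid, or your usual recipe, in clean bottles. Change the wash solvents and rinse or replace the inlet filters too.
- Purge each channel, then flush the LC to waste with 50:50 water and isopropanol for 30 to 60 minutes, with the column removed.
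- Wash the column to waste with at least 20 to 30 column volumes of the new phases, including several gradients.
- Clean the spray needle and source shield, then compare the standard with a run from before Monday.

Expect substantial improvement the same day, although traces can linger for days. You can follow the cleanup using m/z 113 in negative mode. If the adducts persist, try a column that has never seen TFA, and then suspect the degasser and tubing. Slightly raising the cone or fragmentor voltage can strip residual adducts meanwhile.

To prevent a repeat, keep dedicated bottles and a column for TFA, and log the additive at every change.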